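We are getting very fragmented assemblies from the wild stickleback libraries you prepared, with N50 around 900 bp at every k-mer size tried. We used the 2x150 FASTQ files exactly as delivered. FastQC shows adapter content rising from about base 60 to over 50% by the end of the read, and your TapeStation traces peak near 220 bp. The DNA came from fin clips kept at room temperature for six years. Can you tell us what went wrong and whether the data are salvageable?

The likeliest cause is degraded DNA giving very short inserts, with untrimmed adapter then disrupting the assembly. Adapters account for roughly 120 to 140 bp of that 220 bp peak, leaving inserts of only 80 to 100 bp, so most reads run into adapter. That fits six years at room temperature, and we should have flagged those traces before sequencing. The data are probably salvageable for mapping, but are unlikely to give a contiguous de novo assembly.

I'd take one sample through these steps first:

1. Trim with fastp, using --detect_adapter_for_pe, --trim_poly_g and --length_required 30. Rerun FastQC to confirm that the adapter is gone. Losing a third or more of the bases would be expected.
2. Merge overlapping pairs, which fastp can also do, and keep the unmerged ones. Both mates mostly cover the same bases, so your effective coverage may be only about a third of the raw figure.
3. Map to the threespine stickleback reference, or the closest one for your species, with BWA-MEM and mark duplicates. A low mapping rate suggests microbial contamination, which Kraken2 can help identify. High duplication means few distinct molecules survived, so more sequencing would add little.
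4. Run mapDamage to check for C to T changes at read ends, and clip those ends or rescale their qualities if needed.

With around 10 to 15x unique coverage or more, you can call SNPs conventionally. Below that, genotype likelihoods in ANGSD still support population analyses. Repeats and structural variants will be poorly resolved either way.

If you need contigs from these particular fish, try SPAdes on the cleaned reads with k-mers of 21, 33 and 55, or MEGAHIT if memory is tight, but expect only a modest improvement. For a good assembly, you'll need fresh or flash-frozen tissue and about 30x PacBio HiFi coverage. Meanwhile, move the remaining clips to a freezer to slow further degradation.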